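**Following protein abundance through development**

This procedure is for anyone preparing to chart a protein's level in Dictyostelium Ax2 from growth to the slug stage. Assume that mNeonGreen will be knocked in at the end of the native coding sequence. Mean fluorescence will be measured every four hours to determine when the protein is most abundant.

A hurried curve could report reporter fading as developmental regulation. Plasmid fusions ending in mNeonGreen can fade in Ax4 slugs, though not uniformly across labs, so check this knock-in.

1. Image growing cells and about ten whole slugs identically, subtracting untransformed background, to reveal any widespread loss.
2. Retain the tag if correctly localized signal persists.
3. If it falls, try Achilles at the same position, and immunoblot the native protein in untagged cells, since the decline could be real.
4. Build the curve with a correctly localized reporter that follows the native protein.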